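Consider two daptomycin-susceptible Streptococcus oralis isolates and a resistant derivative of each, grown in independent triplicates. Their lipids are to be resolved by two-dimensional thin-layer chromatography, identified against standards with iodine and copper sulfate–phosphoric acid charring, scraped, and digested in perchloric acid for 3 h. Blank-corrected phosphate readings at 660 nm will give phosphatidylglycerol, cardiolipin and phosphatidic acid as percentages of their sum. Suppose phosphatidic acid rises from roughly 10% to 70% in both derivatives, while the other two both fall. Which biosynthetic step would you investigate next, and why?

I first want to know whether this assay suits a streptococcal membrane. Phosphate analysis works well on phospholipid-rich extracts, where each spot is one lipid and the measured spots account for most of the membrane. S. oralis is rich in glycolipids, which stain but contribute no phosphate, so I am seeing only part of its membrane. Could falling phosphatidylglycerol and cardiolipin alone inflate the phosphatidic acid percentage? They could, but its ratio to the other two moves from 1:9 to 7:3, about 21-fold. Even without absolute accumulation, that means a severe loss of products relative to their precursor. Cardiolipin's two phosphates cannot explain so large a shift.

The method also assumes that all the phosphate comes from lipid. Phosphoric acid spray could deposit roughly micromoles on a spot containing nanomoles, overwhelming any blank correction. I would therefore char a parallel identification plate and scrape only iodine-located spots. Sprayed spots should give huge blanks and erratic readings, however, and would hardly produce the same strain-specific shift in both pairs across triplicates.

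Where would a block give this pattern? Phosphatidic acid is converted to CDP-diacylglycerol, then through phosphatidylglycerophosphate to phosphatidylglycerol, and finally to cardiolipin. A cardiolipin synthase defect should spare phosphatidylglycerol. A PgsA defect is possible, but the most direct explanation is a block at the step that consumes phosphatidic acid.

I would investigate CdsA, the phosphatidate cytidylyltransferase that makes CDP-diacylglycerol from phosphatidic acid and CTP. Reduced activity explains all three changes, and it fits resistance because daptomycin depends on phosphatidylglycerol. I would sequence cdsA and its promoter in each pair, measure the enzyme's activity in membranes, and test whether restoring the parental allele restores both the lipids and susceptibility, turning to pgsA if CdsA proves normal.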